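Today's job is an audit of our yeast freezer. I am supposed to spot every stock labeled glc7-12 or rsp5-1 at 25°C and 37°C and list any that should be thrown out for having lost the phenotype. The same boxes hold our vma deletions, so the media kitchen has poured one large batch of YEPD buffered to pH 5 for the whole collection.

These plates could make me throw away good stocks. Both alleles are suppressed on pH 5 YEPD, so correct single mutants should grow at 37°C. I would expect very poor growth there when they also carry a vma deletion. I will request unbuffered YEPD and spot each stock beside wild type on both media at both temperatures. A single mutant that grows at 37°C only with buffer passes. If it grows on both, I will check the incubator and the strain. Support for this effect comes from one laboratory, so the paired plates will also confirm it in our background.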